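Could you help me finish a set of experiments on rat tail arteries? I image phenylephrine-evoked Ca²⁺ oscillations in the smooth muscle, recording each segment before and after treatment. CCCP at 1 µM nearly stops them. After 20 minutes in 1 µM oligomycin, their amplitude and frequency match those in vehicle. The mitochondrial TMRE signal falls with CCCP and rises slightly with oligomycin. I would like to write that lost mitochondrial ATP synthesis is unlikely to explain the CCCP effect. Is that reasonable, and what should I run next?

Yes, that reading is reasonable. The oligomycin control becomes ambiguous when oligomycin itself inhibits, because it can raise reactive oxygen species that suppress oscillations and imitate ATP loss. That case calls for a mitochondrial antioxidant and oxidant measurements. The effect varies between laboratories, so each preparation needs checking, and your vehicle comparison has done that. Oligomycin left the oscillations intact, so it caused no inhibition for an antioxidant to relieve. The small TMRE rise also suggests that it reached its target.

Go ahead with the usual analysis.

1. Calculate inhibition as 1 − after/before for amplitude and frequency, and average within each animal.
2. Compare each drug with vehicle, using Welch's test if the groups are unpaired. Give confidence intervals to show how large an oligomycin effect you can exclude.
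3. Add CCCP to segments already in oligomycin. Uncoupled mitochondria can drain ATP by running the synthase backwards, and oligomycin prevents this.

If CCCP still inhibits, depolarization is the probable explanation. State in the paper that you did not measure ATP itself.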